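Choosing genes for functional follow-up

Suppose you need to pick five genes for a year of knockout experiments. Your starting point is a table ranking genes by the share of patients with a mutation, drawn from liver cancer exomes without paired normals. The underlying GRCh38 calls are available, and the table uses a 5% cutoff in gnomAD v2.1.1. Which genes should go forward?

1. Return to the calls, normalize them and add gnomAD v4.0 or later alongside the old frequencies. The older annotation can miss very common alleles, and one such polymorphism can lift a gene to the top.
2. Leave empty frequencies empty, because having no record does not make an allele rare.
3. Apply the 5% cutoff to ancestry-matched gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and a local panel. Exceeding it in one is enough, since each source has gaps.
4. Tag filtered calls and exempt known somatic hotspots, so that no real driver is lost for good.
5. Inspect new removals, since they are not necessarily germline. Leave out quality-passing alleles common in genomes or local normals. Review flagged, sparsely genotyped or exome-only ones as possible artifacts.
6. Check the leading genes' variants in a second local panel, which can catch further common alleles. Note as possibly inherited any with allele fractions of 40–60% in most carriers.
7. Rebuild the ranking, and order knockout reagents only for genes that stay near the top.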